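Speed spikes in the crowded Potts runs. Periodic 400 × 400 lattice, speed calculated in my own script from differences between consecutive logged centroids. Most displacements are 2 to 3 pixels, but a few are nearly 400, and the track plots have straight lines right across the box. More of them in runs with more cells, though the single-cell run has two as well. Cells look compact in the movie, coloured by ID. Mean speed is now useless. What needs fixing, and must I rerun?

Your script is counting periodic boundary crossings as real movement: a cell going from 399 to 1 has moved 2 pixels, but plain subtraction gives 398 the other way. More cells simply means more crossings. You shouldn't need to rerun, as you can correct the existing logs.

1. Sort by cell ID and time, and take the x and y differences within each cell.
2. Apply the minimum image correction, `dx -= 400 * np.round(dx / 400)`, and likewise for dy. This is valid provided cells move less than half the box between logs, which yours easily satisfy.
3. Recalculate speed as `np.hypot(dx, dy) / dt`, keeping the corrected steps in the average.
4. Add the cumulative corrected steps to each starting position to get unwrapped tracks. Use these for plots, mean squared displacement and persistence, which the jumps also corrupt.

Afterwards, plot the step sizes, which should cluster around 2 to 3 pixels with no distant tail. If some large jumps remain near the edges, the logger may be averaging raw pixel coordinates while a cell straddles the boundary. In that case, recompute the centroids from saved lattices using a circular mean, or omit the affected steps from the speed estimate if you have only the logs.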